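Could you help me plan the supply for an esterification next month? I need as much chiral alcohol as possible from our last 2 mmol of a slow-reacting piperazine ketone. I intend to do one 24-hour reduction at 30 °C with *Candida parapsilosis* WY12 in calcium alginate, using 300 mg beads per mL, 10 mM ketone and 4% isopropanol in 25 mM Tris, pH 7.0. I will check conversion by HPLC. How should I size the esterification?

Change the beads first, because calcium will shrink your alcohol supply. On slow piperazine ketones like yours, fresh zinc beads give WY12 about 10–30 more percentage points of conversion, worth roughly 0.2–0.6 mmol here.

Drip your slurry into chilled 2% w/v zinc chloride, leave the beads for 12 hours, and give them three 100 mL washes of 50 mM Tris, pH 7.5. Collect the zinc waste and start your planned reduction straight away. Then size the esterification to 2 mmol × measured fractional conversion × fractional workup recovery.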